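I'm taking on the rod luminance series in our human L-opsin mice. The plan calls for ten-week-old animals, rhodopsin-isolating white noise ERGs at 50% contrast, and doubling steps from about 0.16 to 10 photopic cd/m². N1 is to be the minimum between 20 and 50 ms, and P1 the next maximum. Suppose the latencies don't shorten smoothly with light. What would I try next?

My instinct would be to adjust the window. But a window always contains a minimum, whatever the trace is doing. Using one throughout a series assumes that only size and timing change, and if the sign changes too, I'll get a reasonable number for the wrong wave.

The true rod N1 should lie near 32 ms. An overturned cone-like P1 would lie near 40 ms, comfortably inside the same window. I'd record a slowing of N1 that never happened, and narrowing the window would only disguise it.

That substitution can occur in these mice at about 2.5 to 10 cd/m², where the rhodopsin response may be an almost full-sized negative of the cone response. Labs don't all agree, so I need to find out whether and where it happens on our rig. It wouldn't by itself prove bad calibration, since a small silencing error is unlikely to give so large a signal.

So I'll sort shapes before timing anything. I'll collect rhodopsin and L-opsin runs in duplicate, add steady-background noise, and cross-correlate against pigment excitation. Each rhodopsin trace gets compared with noise, my dimmest rod trace and the negated L-opsin trace, using signed correlation. Only rod-shaped levels go on the amplitude and latency plots. I'll show inverted ones separately, as recorded.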